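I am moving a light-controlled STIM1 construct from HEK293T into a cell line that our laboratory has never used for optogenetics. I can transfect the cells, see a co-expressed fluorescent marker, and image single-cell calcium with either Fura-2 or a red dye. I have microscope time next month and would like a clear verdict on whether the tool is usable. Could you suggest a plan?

Build the experiment around how response varies with expression, with and without added channel. The construct acts through endogenous Orai. Although almost all expressing HEK293T cells respond, heavier expression can produce smaller signals in a β-cell line. A quick look at your best-transfected cells could therefore condemn a usable tool.

1. Prepare two conditions, the actuator by itself and the actuator sharing a transcript with Orai1. For faster responses, you can pair the fly actuator with fly Orai. Both partners must come from the same species.
2. Measure the entire range of marker brightness, and never discard a cell for being faint or failing to respond. These first two steps matter most.
3. Secure a true resting value, preferably with the red dye and a near-infrared marker. Fura-2 excitation can activate a LOV2 actuator within seconds, so only its first ratio frame counts as rest.
4. Score (F − F0)/F0, or the change in ratio, at a set time. Begin around 100 seconds for the human tool or 15 seconds for the fly pair, then refine from your traces.
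5. Draw score against brightness for each condition. Examine the shape and apply a two-sided correlation test.
6. Draw resting calcium against brightness, since high baselines depress normalized scores. Nuclear NFAT in dark-fixed cells offers an independent sign of leak.
7. Where scores decline, use the channel-containing construct or express less actuator. Co-expression has succeeded if bright cells recover and brightness hardly matters. Use modest doses, especially of the fly pair, which leaks more as expression climbs.

Your line may need no extra channel. The inverse relationship rests on one cell line, and the actuator alone generally works in COS-7 cells and hippocampal neurons. If your question concerns the cells' own Orai, adjust the actuator level and leave the channel supply alone.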